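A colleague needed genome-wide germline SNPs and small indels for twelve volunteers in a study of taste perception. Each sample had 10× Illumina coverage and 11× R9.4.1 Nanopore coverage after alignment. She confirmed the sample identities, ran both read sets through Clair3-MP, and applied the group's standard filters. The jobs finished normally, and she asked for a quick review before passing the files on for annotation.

Her choice is sound, and the files can go forward.

The thing to rule out in a run like this is damage to an already good short-read callset. Once Illumina reaches about 20× or 30×, it is accurate by itself. A thin layer of R9.4.1 reads then contributes weak candidates and contradictory indels in homopolymers and tandem repeats, which can outweigh anything it recovers.

These volunteers have only 10× Illumina, well below the rough dividing line of 15×. At that depth, many heterozygous sites have too few supporting reads to be called confidently, so there is no strong baseline to spoil. Even shallow Nanopore data supply missing evidence, and she can expect them to remove around half of the overall error. Dropping them would make her calls worse.

The dividing line is approximate, and labs report mixed results. As ordinary quality control, she should confirm that joint F1 beats each platform alone on a held-out truth genome at her depths, scoring SNPs and indels separately. I request no change to the calling.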